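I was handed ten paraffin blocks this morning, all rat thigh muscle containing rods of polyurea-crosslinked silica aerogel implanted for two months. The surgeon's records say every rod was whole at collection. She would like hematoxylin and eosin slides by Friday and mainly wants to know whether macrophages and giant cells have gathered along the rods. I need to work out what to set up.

Her question concerns the cells right against the rod, so I need rod and muscle to stay together. Cutting at 5 µm should be feasible, though I'll take spares because the material is hard.

The weak point is our box of Superfrost slides. This aerogel tends to float off those early in staining, and switching to silane or poly-L-lysine won't cure it. I'd get muscle around a neat hole, and any macrophages that left with the rod would go uncounted. She could conclude that the reaction was milder than it is.

I'll therefore coat glass slides with egg albumin, which should hold the rod right through to coverslipping. There isn't much evidence on how often that fails, so I'll first stain one spare alongside a section of unimplanted rod. I'll look at both while they're still in wax and again once coverslipped. If the rod vanishes in between, adhesion is the trouble.

I'll write the coating on her report and mark any torn interface that I can't recut as not assessable.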